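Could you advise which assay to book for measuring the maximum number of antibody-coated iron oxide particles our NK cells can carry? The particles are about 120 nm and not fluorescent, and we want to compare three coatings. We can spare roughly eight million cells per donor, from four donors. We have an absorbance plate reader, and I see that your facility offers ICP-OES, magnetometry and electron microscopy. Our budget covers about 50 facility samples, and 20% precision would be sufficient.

Book ICP-OES. It measures iron directly and should meet your 20% precision. Magnetometry is mainly useful if you need the cells' magnetic response, and electron microscopy is better for locating particles than counting them.

Load over repeated rounds, since one incubation can plateau well below capacity with most particles still free, possibly because only a minority bind well.

1. Check whether your NK cells need this with a ferrozine iron assay on your plate reader (562 nm, after acid digestion and reduction), using about three million cells per donor. Try one to five 30 minute rounds, replacing the supernatant with about 100,000 fresh particles per cell each time. Include one incubation matched for total dose and time.
2. For ICP-OES, test each coating after one, three and four rounds, adjusted to your pilot, with 500,000 cells each. That makes 36 samples across four donors.
3. Add four unlabelled cell samples, three cell-free particle controls taken through the washes, three particle stocks, and three antigen-negative samples given every round, as nonspecific binding accumulates. That totals 49, leaving one spare.
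4. Keep time and temperature fixed, using 4 °C for surface binding or 37 °C to include uptake. Wash three times at about 300 g, since a magnet would also collect free particles. Change tubes, then recount and check viability before digestion.
5. Subtract background and divide iron per cell by iron per particle, obtained from each stock's iron content and particle count, for example by nanoparticle tracking.

Call it the maximum when fresh particles no longer raise specific loading appreciably, and compare coatings within each donor. Confirm the facility's quantification limit and digestion volume beforehand, as 1 pg per cell gives only 0.1 mg/L in 5 mL.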